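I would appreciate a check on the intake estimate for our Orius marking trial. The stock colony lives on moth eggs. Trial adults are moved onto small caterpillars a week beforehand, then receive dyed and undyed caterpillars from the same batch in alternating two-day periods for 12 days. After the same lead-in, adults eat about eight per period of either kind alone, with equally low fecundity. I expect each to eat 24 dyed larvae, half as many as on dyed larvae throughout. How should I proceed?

Counts of prey eaten arise from both the time that prey are available and the predator's nutritional state. When rich food fills the intervening periods, bugs can largely wait out spells of poor prey, and a baseline from underfed animals can overstate intake about threefold.

Your adults leave moth eggs a week before the trial and eat only caterpillars afterwards. Undyed larvae nourish them no better than dyed ones, so they remain in the same condition as your baseline animals. Scaling by time is appropriate.

1. Keep your estimate of three periods × eight larvae = 24 dyed larvae per adult, or 50% of continuous intake.
2. Offer the same surplus at every change, for example 14 larvae. Prepare 42 dyed and 42 undyed larvae per adult, plus those for control dishes.
3. Start half of the adults on each kind to balance the order.
4. Count the remaining larvae every two days and log any predator deaths. Use dishes without bugs to correct for larvae that escape or die by themselves.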